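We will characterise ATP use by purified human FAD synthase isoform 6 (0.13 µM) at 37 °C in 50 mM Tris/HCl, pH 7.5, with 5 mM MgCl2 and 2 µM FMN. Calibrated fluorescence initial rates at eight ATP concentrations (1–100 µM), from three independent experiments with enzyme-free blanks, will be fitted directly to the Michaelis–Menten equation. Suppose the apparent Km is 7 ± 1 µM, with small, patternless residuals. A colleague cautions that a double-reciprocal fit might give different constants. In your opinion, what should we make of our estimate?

The two fitting methods describe the same equation and would agree on perfect data. They differ in their treatment of error. Taking reciprocals magnifies uncertainty in the slowest rates, and an unweighted line gives those same points the greatest leverage. With a Km of 7 µM, the rate at 1 µM ATP is one eighth of Vmax, against about 93% at 100 µM. For equal absolute errors in rate, the lowest point's reciprocal is therefore roughly 55 times as uncertain as the highest point's. A double-reciprocal fit could well give different constants, but that would reflect its poor weighting. The direct fit avoids this distortion, the concentrations span about 0.14 to 14 times Km, and small, patternless residuals suggest that reasonable changes in weighting would move the estimate little.

A second consideration is whether 0.13 µM enzyme binds enough ATP to make the free concentration appreciably lower than that added. At 1 µM ATP, approximately one eighth occupancy removes about 0.016 µM, or under 2%. The resulting shift in Km is roughly 0.1 µM, well within the stated uncertainty. Magnesium is also in at least fiftyfold excess, so the fraction present as MgATP is high and nearly constant across the series.

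The estimate stands as an apparent Km for ATP of 7 ± 1 µM at 2 µM FMN, 5 mM MgCl2, pH 7.5 and 37 °C. It should be reported with those conditions, the fitting method and the meaning of the error term. A double-reciprocal plot can serve as an illustration, but a different value from it would be no reason to revise the result.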